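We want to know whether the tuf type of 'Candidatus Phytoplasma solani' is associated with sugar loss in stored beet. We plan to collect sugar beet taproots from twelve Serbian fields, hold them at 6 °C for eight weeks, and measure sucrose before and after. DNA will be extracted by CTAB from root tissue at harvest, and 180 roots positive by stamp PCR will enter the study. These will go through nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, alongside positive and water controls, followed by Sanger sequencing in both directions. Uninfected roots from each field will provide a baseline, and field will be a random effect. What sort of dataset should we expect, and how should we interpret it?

You could end up with 180 sucrose records but only around a hundred tuf types. Nothing in the design predicts that figure; it comes from limited experimental evidence on infected beet, where this nested PCR often fails on stamp-positive roots. The question anyone can ask is what happens to samples that pass the screen but fail the typing assay. Dropping them would cost power and could bias the comparison if failure tracks strain or titre. A good positive control would not reveal these losses in advance.

I would run the first twenty or so extracts promptly and count the bands near 940 bp. Have fusAF1/tufBR1 and the semi-nested pair fusAF2/tufBR1 ready, and move failures to those primers before spending time on repeats or re-extraction. That usually brings typing close to complete. Roots failing both remain infected, with type unknown.

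Then compare sucrose loss among types sharing a field, relative to uninfected roots. A recurring difference supports an association, whereas differences only between fields could reflect site.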